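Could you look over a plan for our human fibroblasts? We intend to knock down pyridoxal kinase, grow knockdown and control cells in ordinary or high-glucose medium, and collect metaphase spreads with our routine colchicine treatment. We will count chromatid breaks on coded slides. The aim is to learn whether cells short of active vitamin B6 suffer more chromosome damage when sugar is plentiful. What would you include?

Include a direct test of the arrest, because equal colchicine exposure may not remove spindles equally. In larval brains of the fly pyridoxal kinase mutant dPdxk¹, 1% glucose lets about two fifths of mitotic cells keep their spindles. That is not established for human cells, so check yours.

Grow parallel coverslips for all four conditions, give your routine treatment, and immunostain for tubulin. Count mitotic cells with spindles and watch for anaphases. If spindles persist, do not count on more colchicine or a longer exposure to fix it.

In the fly brains, 1.7 mM tyrosine throughout the incubation roughly halves resistance. For fibroblasts it is only worth trying, particularly as your medium already contains some tyrosine. Give it to all groups, restain, and compare breakage with cultures given no extra tyrosine.

Restrict pyridoxal phosphate to rescue controls. In the flies it improves arrest but also strongly suppresses sugar-induced breakage.

Keep your routine if no spindles survive. If some do, adopt tyrosine provided that it reduces them and your break counts stay similar.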